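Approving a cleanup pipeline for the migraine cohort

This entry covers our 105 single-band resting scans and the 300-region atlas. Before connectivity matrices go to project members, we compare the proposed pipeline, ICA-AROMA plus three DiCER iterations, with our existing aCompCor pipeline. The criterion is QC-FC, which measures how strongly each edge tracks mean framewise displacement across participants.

1. Freeze the participant list, preprocessed inputs, atlas and settings, so that runs are comparable.
2. Launch ICA-AROMA ten times per scan, noting each distinct seed. Its random start affects the whole cohort's score, so one launch can approve the wrong pipeline.
3. Compare the component maps between launches. Caching or a default seed can silently give you ten copies.
4. Redo tissue regression, DiCER, filtering and connectivity for every launch. This matters most, because DiCER amplifies upstream differences and recycled regressors would misrepresent them.
5. Score each launch by signed mean and median absolute QC-FC, since signs can cancel. Keep the matrices separate, because merging them tests another procedure.
6. Record each score's mean and range. The range shows what someone processing the data once could get.
7. Run aCompCor once, as it is deterministic. If it falls within the range, mark the ranking as dependent on the run.
8. Inspect distance dependence and preserved network structure in every launch, because good QC-FC can accompany damaged signal.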